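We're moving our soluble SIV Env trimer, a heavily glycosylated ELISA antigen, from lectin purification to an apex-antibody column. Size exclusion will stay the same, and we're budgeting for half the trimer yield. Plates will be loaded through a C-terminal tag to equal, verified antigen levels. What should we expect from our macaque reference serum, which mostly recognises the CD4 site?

A smaller yield might suggest less antigen per well, but your verified loading excludes that. What does change is the rule deciding which molecules get in. If admission is linked to the outcome, changing the rule changes the result. Hospital statistics show this: a country that bills emergency-room heart attack deaths as outpatient visits drops them from inpatient records, and its mortality looks lower.

Your new column is such an admission rule, and the excluded trimers may bind serum differently. Should they be the better binders, your signal will fall and the serum will seem to have deteriorated.

So don't count on an unchanged reading. Antibody selection can affect distant epitopes even when the trimers all appear native, probably because their glycans differ. Apex selection reduces CD4-site and V3-glycan binding in one HIV-1 trimer, which makes a drop plausible for SIV without establishing it. Before switching, purify halves of one harvest by the two routes. Compare the serum and monoclonals against each major epitope at equal loading, and adopt the new column only if it preserves CD4-site binding.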